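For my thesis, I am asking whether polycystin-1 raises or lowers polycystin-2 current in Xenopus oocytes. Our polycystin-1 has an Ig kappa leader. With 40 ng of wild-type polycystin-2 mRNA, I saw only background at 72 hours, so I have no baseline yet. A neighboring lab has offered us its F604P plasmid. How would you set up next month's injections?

Borrowing F604P is the standard fix, but it could reverse your answer. Your kind of polycystin-1 decreases that mutant's inward current while roughly doubling wild-type current. Instead, inject 90 ng of wild type, with and without polycystin-1, and incubate for a full week. Expect no signal from polycystin-2 alone on days 3–5, even at this dose. Leave added calcium out of the recording bath, include age-matched water controls, and check that equal D643K mRNA suppresses the current. Seven days is not a proven optimum, so pilot dose and timing first.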